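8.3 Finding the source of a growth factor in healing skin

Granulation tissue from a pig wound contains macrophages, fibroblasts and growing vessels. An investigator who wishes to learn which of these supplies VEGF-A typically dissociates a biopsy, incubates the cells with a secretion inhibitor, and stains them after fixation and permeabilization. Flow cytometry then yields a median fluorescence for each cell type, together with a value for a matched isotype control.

These medians combine VEGF-A inside each cell with VEGF-A held on its receptors and heparan sulfate. A recipient can thus resemble a source. Secretion inhibitors leave bound ligand in place, and isotype controls reveal only nonspecific staining.

The essential addition is a surface-only aliquot. After about four hours in brefeldin A, including digestion, stain one aliquot intact and cold, then fix and permeabilize it. Stain a second after permeabilization, using identical antibody, concentration and settings. Correct each median with its aliquot's own background control. Internal signal is approximately total minus surface. Because fixation affects staining, verify this by blocking surface epitopes with unlabeled antibody of the same clone before an internal stain.

A cell type qualifies as a producer when its internal signal is supported by transcript, for example by in situ hybridization, since endocytosis also brings protein inside. Other compartments, including keratinocytes, must be examined before a principal source is named.

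This approach is unvalidated and draws on one chemokine in one tumor model. Dividing surface by total shows whether it matters in wounds.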